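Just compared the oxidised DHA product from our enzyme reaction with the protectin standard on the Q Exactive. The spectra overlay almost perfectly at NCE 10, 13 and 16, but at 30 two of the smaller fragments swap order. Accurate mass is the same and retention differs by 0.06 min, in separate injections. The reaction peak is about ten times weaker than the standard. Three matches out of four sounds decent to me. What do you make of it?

I'd call it consistent with a protectin, but not yet identified. NCE 10, 13 and 16 probably amount to one match, because lipid mediator spectra often barely change below about NCE 18, at least on the HF model. Check yours by overlaying the standard's own three spectra. Isomers such as PD1 and PDX can also give nearly identical spectra at any energy.

The swap at 30 doesn't rule it out, either. Minor fragments in a tenfold weaker peak can change order through noise or coisolated background, and 0.06 min could be drift or a real separation.

Dilute the standard into a no-enzyme reaction extract to match your peak, then alternate three injections of each, acquiring separate scans at NCE 22, 26 and 30, where the spectrum should respond to energy. If the swap disappears or falls within the scatter, disregard it. If it persists, suspect an isomer or interference, and check that both fragments follow the same chromatographic profile.

The most useful test is to spike your product with an equal amount of standard and run a shallow gradient. A shoulder, doublet or broadened peak points to different compounds, while one sharp peak supports a match. Include PDX if you can, particularly if you used soybean lipoxygenase, which readily makes it from DHA. Naming the exact stereoisomer would take chiral LC against authentic standards, or further structural work.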